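A yeast geneticist would naturally assume that cells which correctly repair a broken nutritional gene will grow without that nutrient. Yet some mutants carry the correct repair and still fail on the test plate. Nobody knows why, but counting colonies understates the repair.

A microbiologist might likewise expect any virus that multiplies in a bacterium to leave clear spots, or plaques, in a lawn of it. But plaques require repeated rounds of spread through agar, and some viruses produce offspring without managing that. Real hosts get overlooked.

In each case, the visible sign requires something beyond the event it stands for.

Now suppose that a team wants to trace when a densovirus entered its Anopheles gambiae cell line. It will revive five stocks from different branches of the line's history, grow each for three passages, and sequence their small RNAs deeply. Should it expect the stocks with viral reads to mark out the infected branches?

This history would rest on a secondary sign, and such signs can fail while the underlying event goes ahead. Carrying the virus is like carrying the repaired gene, while making small RNAs from it is like forming a colony or plaque. The team could find too few infected branches and date the arrival too late.

Stocks of one mosquito line can indeed share a persistent densovirus while ranging from abundant viral small RNAs to essentially none. Differences in host processing are probably responsible, and the evidence is too thin to say how often it happens.

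Every blank branch therefore remains undetermined. The team should test all five stocks by PCR on extracted DNA, using two viral regions and a host control, and draw its history from those results.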